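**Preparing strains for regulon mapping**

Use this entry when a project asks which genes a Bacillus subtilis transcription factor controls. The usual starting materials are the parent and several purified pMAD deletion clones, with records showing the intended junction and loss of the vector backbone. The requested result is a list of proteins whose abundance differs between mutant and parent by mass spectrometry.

1. Before growing samples, run PCR with both primers inside the deleted sequence, avoiding regions shared with paralogs. Construction can leave a copy elsewhere that junction and vector checks miss. If expressed, it could hide regulated proteins.
2. Require a parental band, a blank no-template lane and an unrelated product from each clone, because failed reactions mimic absence.
3. Restreak positives and retest fresh DNA, since contamination also gives bands. Discard those that stay positive.
4. Submit only negative clones. Test each, because the sparse evidence gives no frequency.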